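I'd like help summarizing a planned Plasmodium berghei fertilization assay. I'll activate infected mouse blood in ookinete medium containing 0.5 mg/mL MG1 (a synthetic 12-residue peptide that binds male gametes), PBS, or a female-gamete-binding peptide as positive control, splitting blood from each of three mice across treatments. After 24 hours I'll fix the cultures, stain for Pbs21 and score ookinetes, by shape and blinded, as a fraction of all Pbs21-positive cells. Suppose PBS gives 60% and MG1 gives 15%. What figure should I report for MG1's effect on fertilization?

Your score depends on a female being fertilized, developing for a day and surviving staining, so it is worth asking what else could intervene. The peptide stays in throughout, at roughly 0.35 mM, and could harm zygotes. To explain the whole result, it would have to arrest three quarters of those that would otherwise mature. That is plausible for a strongly cationic, membrane-disrupting sequence, but short binding peptides are usually tolerated, and nothing you describe suggests MG1 is lytic. Its binding to males makes an effect before fusion the likelier explanation.

The peptide stock also brings its solvent and probably trifluoroacetate. Residual acid could suppress gamete activation, but it would amount to roughly a millimolar or less, against the roughly 25 mM HEPES plus bicarbonate in typical ookinete medium. With matched PBS volumes, a pH shift large enough to matter is unlikely.

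Finally, staining and washing could distort the denominator. Pbs21 marks activated unfertilized females as well as zygotes and ookinetes, so females that fail to mate are still counted, as they should be. The antibody arrives after fixation and cannot itself block development. Handling losses would have to be both shape-selective and very different between treatments to turn 60% into 15%, and there is no reason to expect that.

I would report 75% inhibition relative to PBS, calculated as (60 − 15)/60, which is an absolute fall of 45 percentage points. Calculate it for each mouse against its own PBS culture and give the mean and spread. Suitable wording is: "MG1 at 0.5 mg/mL inhibited fertilization, measured as ookinete conversion at 24 hours, by 75% (60% to 15%)." If you later want to establish the timing directly, adding MG1 about an hour after activation should leave conversion near 60%, but you can report this figure without that experiment.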